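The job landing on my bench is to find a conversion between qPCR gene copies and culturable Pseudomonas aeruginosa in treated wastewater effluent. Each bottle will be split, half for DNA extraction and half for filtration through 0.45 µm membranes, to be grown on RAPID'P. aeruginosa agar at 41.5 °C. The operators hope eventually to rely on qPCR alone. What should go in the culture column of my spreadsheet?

A membrane count comes from whatever is trapped, grows and takes on an accepted colour. For effluent on this agar, about a third of the blue, green or brown colonies belong to other organisms. Calibrating against that total would build them into every future prediction.

I can't solve this by being stricter about colour, because most real P. aeruginosa from effluent look brownish, and most purely blue or green colonies are something else.

What separates them well is growth directly on the agar. Around a quarter of the candidates won't regrow there, nearly all of them the wrong species. Dropping those leaves about one false positive in ten and sacrifices very few real colonies.

So I'll read the membranes after 21 ± 3 hours at 41.5 ± 1 °C and pick everything blue, green, brown or brown-tinged. Each gets streaked on the same medium, eight per plate at most, for an identical incubation. I'll divide the number that regrow by the volume filtered and fit the qPCR conversion to that.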